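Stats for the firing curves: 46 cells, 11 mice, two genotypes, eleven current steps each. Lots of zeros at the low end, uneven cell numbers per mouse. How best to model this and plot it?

I'd fit a negative binomial mixed model to the raw spike counts, with cells nested in mice, which handles both the repeated steps and the uneven cell numbers. In R's glmmTMB, use spikes ~ genotype * ns(current, 3) + (1 | mouse) + (1 + current | cell), with family nbinom2, scaled current and unique cell IDs. The spline lets the curve rise and plateau.

Subthreshold zeros are expected and rarely need zero inflation. Drop any steps where no cell fires, then check simulated residuals with DHARMa. Regular firing is often underdispersed, in which case switch to the compois family. If convergence fails, remove the slope's correlation with the intercept first.

Test genotype once, against a model without any genotype terms, ideally by parametric bootstrap because you have only eleven mice. Use emmeans for effect sizes, and analyze rheobase separately to see whether threshold has shifted. As a cross-check or fallback, average each cell's area under the curve within mouse and run Welch's t-test on those eleven values.

Plot spikes against current, with thin lines for mouse means and a thick fitted curve with a 95% confidence band for each genotype. Beside it, show area under the curve with small dots for cells and large ones for mice, and give both sample sizes.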